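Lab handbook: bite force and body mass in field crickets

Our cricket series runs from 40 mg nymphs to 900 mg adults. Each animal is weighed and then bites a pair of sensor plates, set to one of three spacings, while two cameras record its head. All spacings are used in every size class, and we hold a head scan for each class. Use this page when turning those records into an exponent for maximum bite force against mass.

Find each size class's best opening angle before converting any bite to peak force. That angle can shift with size, so a wide-gaping nymph may be nearer its optimum than an adult, and one shared curve could push the exponent the wrong way.

1. Correct for sensor leverage, divide by the cosine of bite-to-sensor misalignment, and multiply by contact over tip out-lever, so bites are comparable.
2. Rotate each scanned mandible to model force against angle as length-dependent stress × (muscle volume/optimal fibre length) × cos(pennation) × in-lever/out-lever. Use cricket muscle parameters, since species differ.
3. Fit the angle of optimal fibre length per class by nonlinear least squares, aiming for eight or more animals within 25% of the scanned mass. Regress it on mass, because sharing one optimum needs support.
4. Scale each curve to a maximum of one, divide each force by its curve's value at that bite's angle, and refit on log axes.
5. Confirm that residuals are unrelated to angle, and repeat without sparse classes. Evidence for the shift comes from one ant species, so its direction here is unknown.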